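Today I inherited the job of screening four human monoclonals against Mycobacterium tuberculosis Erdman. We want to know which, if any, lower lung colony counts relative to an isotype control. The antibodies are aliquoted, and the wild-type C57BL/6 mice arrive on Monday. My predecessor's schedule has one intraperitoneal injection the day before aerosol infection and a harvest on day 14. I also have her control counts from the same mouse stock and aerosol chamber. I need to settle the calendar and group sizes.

Before accepting an inherited harvest date, I should ask whether it was set in the animals I will be using. I know it can transfer badly to mice whose Fcγ receptors have been replaced with human ones. Even on a C57BL/6 background, those can hold fewer lung bacteria at two weeks without treatment, and they take until about four weeks to catch up. For them, I would harvest near day 21 and give another dose on day 10.

My order is for wild-type mice, though. The antibodies are human, but the low early burden is a feature of the engineered mouse line, and these animals have their own receptors. Two weeks is a workable endpoint for them, so I have no reason to add a week of housing or another injection.

I will keep the single dose and day 14. For 80% power per comparison, I need roughly 16 × (SD/difference)² mice per group, taking the SD from her controls and the difference as the smallest reduction we care about, both in log10 counts. I can book the harvest now.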